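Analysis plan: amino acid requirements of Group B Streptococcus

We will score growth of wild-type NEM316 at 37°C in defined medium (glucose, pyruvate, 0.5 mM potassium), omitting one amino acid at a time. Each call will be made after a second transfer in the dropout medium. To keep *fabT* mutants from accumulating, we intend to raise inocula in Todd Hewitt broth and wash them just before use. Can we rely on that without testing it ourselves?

No. The complete medium enriches mutants of the fatty acid synthesis repressor FabT within three cultures. Todd Hewitt does not, so it is the first preculture to try, but it has not been shown to protect a subsequent assay, and ours includes repeated growth in defined medium. We could end up assigning a mixed population's requirements to the wild type.

We will save a pellet of each inoculum, Sanger-sequence *fabT* from it and from whole endpoint cultures, and look for new double peaks or overlapping traces. Where these appear, we will repeat that dropout with fewer transfers before making the call.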